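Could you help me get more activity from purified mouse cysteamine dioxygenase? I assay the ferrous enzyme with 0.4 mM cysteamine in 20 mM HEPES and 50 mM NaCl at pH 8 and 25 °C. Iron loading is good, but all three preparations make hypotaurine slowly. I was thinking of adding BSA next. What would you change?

Make the reaction 55% glycerol by volume, using 688 µL of 80% stock per mL and keeping your final buffer and salt unchanged. At your low substrate concentration, expect roughly sevenfold faster turnover. Glycerol seems to help cysteamine bind the ferrous iron productively, through both thiolate and amine. A few percent does little. Skip BSA, which inhibits, as do sucrose and PEG-200. The evidence is limited, so compare initial hypotaurine formation at 0, 40 and 55%, with gentle aeration and matching standards and blanks. Then hold the best percentage constant across preparations.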